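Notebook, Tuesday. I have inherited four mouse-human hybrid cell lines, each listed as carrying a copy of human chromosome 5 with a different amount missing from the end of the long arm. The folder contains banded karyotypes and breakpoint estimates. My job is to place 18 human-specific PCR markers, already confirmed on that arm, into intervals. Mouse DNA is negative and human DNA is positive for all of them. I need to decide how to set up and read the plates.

My instinct is to read every band as "proximal to this break". But the karyotype describes the visible chromosome, and my primers will equally find a small human fragment lodged in a mouse chromosome. Duplicate wells would only repeat that answer.

Wheat has a cautionary case. Its 1AL6 deletion, nominally at 0.56, retains some markers lost from 1AL3 at 0.61, so bins should come from 1AL3 and 1AL1 instead. The evidence there is slim and tells me nothing about how often my hybrids might mislead, so I need to check them directly.

I will run everything on all four lines, adding several known distal markers spaced well apart, since one could miss a retained piece. With the lines sorted from longest arm to shortest, a marker that disappears should never reappear. If several reproducibly reappear in one line, I will abandon that boundary and search its records for rearrangements.

Each marker then goes between the longest consistent arm lacking it and the shortest one carrying it. Lastly, I will compare the intervals with reference genome positions.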